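Anyone casting collagen for microscopy would suppose that an optical additive affects only the optics. Yet I read that iodixanol, used in large amounts to reduce light scattering by cells, keeps collagen liquid if mixed in before warming. Fibrils fail to form, possibly because hydrogen bonding through water is disturbed.

Phosphate enjoys similar trust in enzyme work. With KPC-2, which degrades antibiotics, standard buffer contains enough to compete with substrate and make inhibitors seem weaker than they are. What I take from both is that a mild ingredient stops being negligible when there is a lot of it.

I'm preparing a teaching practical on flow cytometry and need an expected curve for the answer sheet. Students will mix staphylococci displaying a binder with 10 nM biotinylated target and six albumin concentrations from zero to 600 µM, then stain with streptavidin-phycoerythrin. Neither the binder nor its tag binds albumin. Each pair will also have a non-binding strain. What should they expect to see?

I'm tempted to draw a horizontal line, but that would trust albumin as others trust iodixanol or phosphate, with target staining now the process at risk. Those two inhibit, so they are no guide to the slope. In this assay the binder's signal may actually go up at hundreds of micromolar, an effect that is lightly documented and unexplained. My students might blame their pipetting or announce improved affinity.

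The sheet will say that the baseline can rise without any competition being involved, while the non-binder stays flat and so cannot correct it. I'll give each pair an unrelated binder of the same target, also without albumin affinity, for all six concentrations, and pilot the series to learn the size of any rise. If both binders go up together, the correct answer will be that target binding is retained.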